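A well of mast cells that secretes almost normally after receiving a gene seems to say that the gene is unimportant. But electrical delivery misses many cells, and their ordinary output dilutes any change. Briefly selecting for the recipients with an antibiotic can uncover an effect that was there all along.

Delivering several DNA plasmids at once invites a related mistake. For reasons still unknown, many cells express only some of them, so treating every marked cell as fully equipped understates what the complete set can do. Both measurements blend the biology with the reach of the technique.

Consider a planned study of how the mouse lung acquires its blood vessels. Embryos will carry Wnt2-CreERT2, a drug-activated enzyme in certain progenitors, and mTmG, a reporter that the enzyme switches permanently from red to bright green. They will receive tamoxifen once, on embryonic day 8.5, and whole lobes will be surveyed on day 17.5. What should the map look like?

It too will depend on how many intended cells respond, since nonresponders make any contribution look smaller. The drug pulse is the delivery step, and progenitors with enzyme but no switched reporter resemble cells with an incomplete plasmid set. Their descendants stay red and look unrelated. Enriching for green cells would not recover them.

Expect sparse labeling, with bright cells in the large proximal vessels and so few in the capillaries that they could be overlooked, although these progenitors do make capillaries. That pattern is a known peculiarity of this pairing. Another reporter at the same Rosa26 site, the fainter R26R-EYFP, usually marks over ten times as many cells, for no established reason.

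The study should therefore breed littermates carrying either reporter and compare their labeled fractions within several litters. It should boost EYFP with anti-GFP antibody, check drug-free controls, and inspect thick sections for labeled capillaries before interpreting any blank region of the map.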